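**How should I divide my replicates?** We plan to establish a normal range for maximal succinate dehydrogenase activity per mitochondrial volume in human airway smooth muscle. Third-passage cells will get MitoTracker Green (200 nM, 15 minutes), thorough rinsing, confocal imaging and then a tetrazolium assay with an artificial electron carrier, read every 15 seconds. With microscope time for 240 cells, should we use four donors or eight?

**Best answer.** Before dividing them, consider that all 240 cells will have a probe inside the organelle you want to call normal. Measuring tools can act on living material without visibly harming it, and replication only makes the shifted value more precise. In brain slices, clean-looking pipette recordings can miss many neuronal connections, possibly because solution spilled from the approaching pipette suppresses transmission before recording starts.

Your stain also arrives ahead of the reading. Whichever donor count you choose, your range would probably sit too low.

Specifically, that MitoTracker Green protocol can reduce the enzyme's maximal activity in these cells, and neither rinsing nor the carrier prevents it. The evidence is narrow, and there is no correction factor. Use matrix-targeted GFP, which has no detectable effect on the rate, allowing 24 hours for transduction and 48 without serum. Expect about 60% of cells to label. Reserve enough time to compare 20–30 labelled cells with as many unlabelled ones, then spread the remainder over the larger donor set. State the label with your range, since GFP yields higher volume densities than MitoTracker Red.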